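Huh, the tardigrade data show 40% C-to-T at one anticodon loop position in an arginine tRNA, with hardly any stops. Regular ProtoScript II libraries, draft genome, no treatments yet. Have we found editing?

Probably not. My first bet is m3C, especially if this is position 32 of Arg-CCU or Arg-UCU, where it occurs in mammals. Under standard conditions, ProtoScript II reads through m3C and leaves mainly C-to-T changes with few stops, so methylation can look just like editing.

The close second, with a draft genome, is that reads from a tRNA gene carrying T are mapping to a near-identical copy carrying C. Assemblies often collapse or omit tRNA copies, and either that or a heterozygous site would also give clean C-to-T without stops. True C-to-U editing comes third, although there is precedent at position 32 in trypanosome threonine tRNA.

Start with the reads you have. Confirm the position and anticodon, then see whether the T travels with other sequence differences, which suggests another gene copy, or comes with some A and G calls, which suggests a modification. Nearly pure C-to-T doesn't exclude m3C, though. Search the raw genomic reads for the T version too, as they retain what the assembly lost. BLAST any divergent reads, since food and microbes often contribute to tardigrade preparations. If you find another copy, add it to the reference and remap. Without good genomic reads, sequence a DNA amplicon from your own culture, using primers within the tRNA gene to catch all copies.

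If the DNA shows only C, compare AlkB-treated and mock-treated RNA by targeted RT-PCR and sequencing, ideally from three DNase-treated preparations. Spike in yeast or human tRNA so that threonine m3C32 shows whether the enzyme worked. A signal that reverts to C points to m3C, whereas an edited U will still read as T.

If it survives, repeat with a different enzyme, such as Induro, and with lower dNTPs. A real U should stay near 40%, while modification signatures usually shift. A stable, AlkB-resistant T that is absent from the DNA would make a good case for editing, worth confirming by mass spectrometry of fragments from the purified tRNA.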